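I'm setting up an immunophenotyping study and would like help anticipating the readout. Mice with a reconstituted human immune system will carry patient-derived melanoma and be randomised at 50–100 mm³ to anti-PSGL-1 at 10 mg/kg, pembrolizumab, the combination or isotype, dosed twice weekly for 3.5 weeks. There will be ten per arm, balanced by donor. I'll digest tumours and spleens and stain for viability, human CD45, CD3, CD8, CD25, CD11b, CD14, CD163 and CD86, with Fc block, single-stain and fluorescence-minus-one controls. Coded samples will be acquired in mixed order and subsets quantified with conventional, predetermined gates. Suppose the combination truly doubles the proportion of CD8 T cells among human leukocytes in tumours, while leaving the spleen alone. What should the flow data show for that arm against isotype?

The relevant measure is CD3-positive, CD8-positive cells as a fraction of live human CD45-positive cells. Could bound therapeutic antibody hide them? The treatments target PSGL-1 and PD-1, neither of which you stain, so your gates should be unaffected. Digestion losses are shared across arms, and balancing donors prevents differences in reconstitution from favouring one group. Individual mice will vary, so include donor in the analysis.

The combination arm should show about twice the isotype CD8 frequency in tumours, for example 20% against 10%, probably with some overlap between animals. Other leukocytes will together make up a correspondingly smaller share, and splenic frequencies should be similar in the two arms.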